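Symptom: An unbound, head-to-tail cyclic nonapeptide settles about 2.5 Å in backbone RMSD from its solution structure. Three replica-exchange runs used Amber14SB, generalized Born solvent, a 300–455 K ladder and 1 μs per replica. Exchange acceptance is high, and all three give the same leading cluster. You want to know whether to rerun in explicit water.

Likely cause: The runs may share a kinetic trap. Escape can require neighboring ψ angles to flip simultaneously, and new seeds leave that barrier intact. High acceptance shows only that replicas trade temperatures.

Checks:

1. Compare φ, ψ and ω with the reference, and plot the mismatched angles along continuous replicas. Missing or one-way transitions mean the populations have not equilibrated.
2. Keeping the force field and solvent fixed, raise the ceiling until crossings recur. A shrinking cluster at 300 K implicates trapping. This is the most direct test.
3. In separate runs, switch to simulated tempering and put Amber96 ψ parameters into Amber14SB.

Remedy: Pool equal numbers of 300 K frames from Amber96 and Amber14SB, each run with both samplers, and use the largest cluster's centroid. False basins usually vary between protocols, whereas the native basin reappears.

Fault the model only if the wrong cluster dominates despite reversible crossings. Explicit water can cost up to a hundredfold more and may not help. Detailed evidence for this trap is thin, so call it unconfirmed until you have run the checks.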